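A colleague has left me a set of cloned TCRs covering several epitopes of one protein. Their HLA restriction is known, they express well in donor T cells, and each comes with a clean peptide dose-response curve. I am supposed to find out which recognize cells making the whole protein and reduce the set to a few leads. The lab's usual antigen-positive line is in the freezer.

What would a blank well tell me if I thawed only that line? The TCR might be useless, or it might have moderate avidity and be facing too little antigen, or those cells might present its epitope poorly. The peptide curves cannot settle this, since pulsing skips processing. Neither can a control TCR against a neighboring epitope. I could lose a whole specificity without noticing.

So the choice of targets deserves most of my effort. From the first experiment, I want two unrelated cell types with the right HLA and full-length antigen matching my epitopes. At least one target must express it strongly, and each background needs an antigen-negative partner. I will titrate TCR-positive effectors from 1:1 to 1:50 and measure IFN-γ and target survival.

Then I will read the results one epitope at a time. A target earns my trust when any receptor for that epitope responds specifically, and only then can failure on it eliminate a candidate. Anything attacking antigen-negative cells goes too. My leads will still need testing on the cell type that matters in the disease.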